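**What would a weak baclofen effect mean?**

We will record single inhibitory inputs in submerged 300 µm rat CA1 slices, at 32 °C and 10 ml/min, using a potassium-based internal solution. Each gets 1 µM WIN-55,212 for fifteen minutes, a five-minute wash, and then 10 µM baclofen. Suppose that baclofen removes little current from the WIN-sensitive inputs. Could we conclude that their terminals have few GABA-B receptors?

**Best answer**

Your second measurement assumes that the treatment used to define the groups has ended. Lipophilic compounds given for long periods often clear slowly, probably because the tissue stores them. Any remaining action then falls selectively on the group that responded, creating a difference of its own.

Fifteen minutes of WIN washes out poorly, so your sensitive inputs would meet baclofen with release already depressed and less current left to lose. You could mistake that for a shortage of receptors, so the conclusion wouldn't follow.

You can still give WIN first, because identifying an input takes only a partial response. Keep your flow and temperature, and cut the application to two minutes at 1 µM, without waiting for a plateau. Expect an average dip to about 60% of baseline, and recovery after roughly five minutes in plain solution. The evidence for this recovery is limited, so require a stable return to baseline in every recording before adding baclofen. Since recovery doesn't prove that every receptor is free, include some controls that receive baclofen first.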